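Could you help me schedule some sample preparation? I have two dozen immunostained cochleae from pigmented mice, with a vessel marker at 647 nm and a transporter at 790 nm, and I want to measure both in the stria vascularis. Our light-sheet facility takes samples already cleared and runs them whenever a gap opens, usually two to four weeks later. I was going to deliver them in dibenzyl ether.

Deliver them in ethyl cinnamate (ECi), which keeps signal and background steady for several weeks. Your queue is long enough for dibenzyl ether to make the stria fluoresce nonspecifically in both channels, particularly 790 nm. Even with undamaged dyes, you could be measuring mostly artefact. That solvent suits only batches imaged within a week.

1. Try one cochlea first. ECi removes less strial pigment, so make sure both targets are visible.
2. Keep every incubation off the shaker, since agitation can split the organ of Corti.
3. Trim spare bone and vessels, and mount in 1% low-melt agarose with the modiolus perpendicular to the optical path.
4. Take the blocks through hour-long baths of 20, 40, 60, 80 and 100% ethanol, inverting occasionally, then fresh absolute ethanol overnight.
5. Move them straight into ECi for at least a night, and request dark, room-temperature storage.
6. Send controls lacking primary antibody for early and late scans, and track each region in each channel.

The storage window has had little testing, so treat any brightening of the control stria as your cutoff.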